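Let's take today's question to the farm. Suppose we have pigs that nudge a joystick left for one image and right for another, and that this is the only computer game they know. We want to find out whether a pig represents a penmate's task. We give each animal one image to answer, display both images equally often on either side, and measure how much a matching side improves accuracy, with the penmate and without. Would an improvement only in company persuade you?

Before you agree, score a pig that nudges at everything when alone. It is right for its own image and wrong for the other, wherever they appear. Fifty percent minus fifty percent is zero, and that control could never have shown anything else.

Capuchins trained only on two-choice joystick trials behave just this way. Teach them to withhold, and they show a compatibility effect with no partner present. Results differ between labs, and the retraining is untested in pigs, so regard a solo effect here as a possibility.

What do you do? Write down each pig's absolute accuracy and how often it nudges for each image. Clearly selective responding lets you estimate the solo effect directly, but plan for nudging at both. The first thing to try then is training with central images, rewarding correct nudges and correct waits, and giving a 5 s timeout for errors. Lengthen the response window gradually from 1 s to 5 s. Then return the images to the sides, retest, and compare company with solitude in the pigs that now wait selectively.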